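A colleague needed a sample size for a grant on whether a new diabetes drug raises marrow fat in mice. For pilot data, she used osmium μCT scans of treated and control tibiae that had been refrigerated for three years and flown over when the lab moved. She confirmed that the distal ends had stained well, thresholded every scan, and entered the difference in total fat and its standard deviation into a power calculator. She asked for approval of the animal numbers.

The numbers should wait until the pilot bones have been checked. With this history, some may have ruptured through the proximal cortex and spilled marrow. That lowers total fat and can both shrink the treatment difference and widen the scatter, leading her to request far too many mice. Damage concentrated in controls could instead leave her with too few. Her staining check cannot detect either problem, because distal fat stays in place.

She should review coded cross-sections without contours, scoring a rupture wherever the wall is split and marrow is missing or leaking. She should then count ruptures per arm and compare the two classes within sex and treatment. Reduced proximal and total values alongside comparable distal values would support marrow loss.

Only intact bones should supply the standard deviation, s, and inform the target difference, d. For 80% power at a two-sided 5% level, she needs roughly 16 × s²/d² mice per arm, so halving d quadruples the request. If either arm has no intact bones, its totals are merely lower bounds, and she needs another pilot, promptly processed.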